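The calcium dye Fura-2 is excited at 340 and 380 nm, and one signal is divided by the other. The two can fade at different rates, so the ratio drifts even in a cell whose calcium is steady.

In brain sections, an antibody may be scored by the fraction of its stained spots that lie at synapses. Dilution removes synaptic and other spots together, possibly through image processing, so the score holds while synapses go undetected. One ratio invents a change and the other conceals one, because each has a moving denominator.

**Worked case**

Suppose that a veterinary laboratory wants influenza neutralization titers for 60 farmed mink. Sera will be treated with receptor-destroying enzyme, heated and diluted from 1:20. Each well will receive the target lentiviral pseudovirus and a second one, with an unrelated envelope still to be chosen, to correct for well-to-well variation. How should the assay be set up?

The second virus, like the second wavelength or the total spot count, is exposed to conditions that may change it. If serum inhibits it, division restores some of the target's lost signal, and weakly positive animals appear negative.

Limited evidence shows that ferret sera can neutralize the customary envelope, VSV-G, despite both treatments and for unknown reasons. They reportedly spare the alternative, RdPro, while mouse sera spare both. Kinship with ferrets makes mink suspect, but only testing can decide.

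Unlike a dye's wavelength, this reference is easily exchanged. Pilot both envelopes with several positive and pre-exposure mink sera across all dilutions. For each virus, divide background-subtracted signal with serum by that without. Adopt an envelope that remains near 100%, within the scatter of no-serum replicates, with no dose-dependent trend.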